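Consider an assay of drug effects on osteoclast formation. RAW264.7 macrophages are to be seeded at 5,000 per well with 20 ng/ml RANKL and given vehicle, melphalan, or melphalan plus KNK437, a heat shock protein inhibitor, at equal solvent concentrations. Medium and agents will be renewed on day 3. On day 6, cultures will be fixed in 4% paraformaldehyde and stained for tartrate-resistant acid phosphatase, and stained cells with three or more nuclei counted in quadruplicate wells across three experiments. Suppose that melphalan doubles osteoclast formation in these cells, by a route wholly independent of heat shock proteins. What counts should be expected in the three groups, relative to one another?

To reach your count, a precursor must survive, respond to RANKL, express TRAP, fuse and stay attached through staining. KNK437 could remove cells along that path through toxicity or by suppressing ordinary differentiation. To mimic a complete block of melphalan's effect, though, it would have to halve the yield. It mainly inhibits stress-induced heat shock protein synthesis, largely sparing the constitutive chaperones that cells depend on. At a tolerated working concentration, I would expect any loss to be well short of that, and your supposition excludes a need for those proteins in melphalan's enhancement.

Cells can also disappear from the tally at the end, because osteoclasts merge or die after maturing. That would matter if KNK437 appreciably shifted their timing, but nothing here suggests it does, and all groups share the same feeding, solvent and fixation.

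Expect roughly 1 : 2 : 2 for vehicle, melphalan and melphalan plus KNK437. Both melphalan groups should have about twice the vehicle count, with little difference between them. If the combination unexpectedly came out lower, RANKL plus KNK437 without melphalan would show whether that reflected general suppression.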